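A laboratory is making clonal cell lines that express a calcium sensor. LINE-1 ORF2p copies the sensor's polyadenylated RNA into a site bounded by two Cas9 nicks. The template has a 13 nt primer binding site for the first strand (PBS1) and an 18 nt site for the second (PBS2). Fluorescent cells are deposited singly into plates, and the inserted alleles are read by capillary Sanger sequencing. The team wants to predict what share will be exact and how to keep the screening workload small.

Begin with how an allele forms. A nick frees a genomic flap, which is meant to pair with PBS1 and be extended along the RNA. If pairing alone set the start, a short perfect match would suffice. But ORF2p binds poly(A) preferentially and can extend an imperfectly paired primer, so the tail apparently offers a competing start.

An enzyme starting there copies the stretch between the tail and PBS1, then PBS1, then the payload. The allele gains extra bases, often with an A/T run or a second PBS1, yet encodes a working sensor. Sorting therefore keeps it. Second-strand priming occurs at the far end, which can remain perfect.

Let t be the fraction of insertions started on the tail, and d the chance of another indel at that junction among the remainder. First-junction accuracy is then A1 = (1 − t)(1 − d). If A2 is second-junction accuracy, the share of exact alleles cannot exceed the smaller of A1 and A2. With sites this short, A1 may be near 0.5 while A2 tops 0.95. The procedure follows from that imbalance.

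1. Raise A1 first by making both sites about 30 nt. A value near 0.8 at similar efficiency is a reasonable hope, whereas 50 nt risks fewer insertions.

2. Sequence each junction in clones from independent transfections. Estimate its accuracy as indel-free alleles divided by all alleles read at good quality. Include bands tens of bases too long or 40–80 bp too short, and resolve mixed traces.

3. Match recurrent errors against the full RNA, including its tail. Record deletions separately, since they may arise differently.

4. Try a longer PBS1 if tail-derived additions dominate, and change guides if other faults persist.

5. Remeasure both ends, verify the payload with spanning long reads, and choose on accuracy and insertion rate together.

Tail priming is an inference, and the numbers are thinly supported and vary by locus, so genotype a pilot plate before scaling up.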